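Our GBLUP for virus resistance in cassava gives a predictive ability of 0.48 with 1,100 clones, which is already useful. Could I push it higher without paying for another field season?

Possibly, though expect modest gains. I'd start by reanalysing the existing trials with spatial correction, dropping those with too little disease pressure, and weighting clones by the reliability of their records. Check for mislabelled clones too, since they're common in cassava.

Next, fit major loci as fixed effects. For mosaic disease, the CMD2 region on chromosome 12 is the obvious candidate, because GBLUP overshrinks large effects. If a few regions explain most of the genetic variance, BayesB or a tuned random forest can concentrate on them and may also help, though that's uncertain with a polygenic background. Brown streak resistance is more polygenic, so a multi-trait model of leaf and root scores is a better bet. Adding dominance may help if you're choosing clones for release, and related trials in Cassavabase could enlarge your training set.

Compare everything on the same repeated folds, choosing any markers within the training folds only. If gains stay below about 0.02, keep your current model.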